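A hasty reader of two blank protein-binding maps would conclude that a gene's regulator never touches it. Yet antibody-based mapping can miss occupied sites near the start of genes, possibly because other machinery is in the way. A second map tends to miss the same places.

Bacterial classification offers another example. When close genera are separated by only a few bases, a slightly misaligned reference can give the wrong name, however often the data are resampled. In both fields, repetition preserves an error built into the method.

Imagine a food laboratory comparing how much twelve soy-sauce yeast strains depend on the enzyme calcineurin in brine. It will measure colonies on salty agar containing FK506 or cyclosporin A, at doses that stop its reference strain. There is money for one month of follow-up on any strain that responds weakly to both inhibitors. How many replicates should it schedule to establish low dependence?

No number of these plates would suffice. Every replicate needs drug to accumulate in the cell and join a binding protein, just as every resampled tree needs a sound alignment. If both drugs fall short, more plates will give a more precise underestimate. That is a suspicion for these yeasts, borrowed from a tolerant Cryptococcus gattii strain in which the cause remains unproven.

The month is better spent on genetics. Two inhibitors with different partners can both understate dependence, so allow for deletion being more damaging. Obtain two independent calcineurin deletions in the tolerant and reference strains, and compare each with its parent, with and without salt. Reserve four days for triplicate shaken cultures too, since a mutant's advantage on agar may not survive in liquid.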